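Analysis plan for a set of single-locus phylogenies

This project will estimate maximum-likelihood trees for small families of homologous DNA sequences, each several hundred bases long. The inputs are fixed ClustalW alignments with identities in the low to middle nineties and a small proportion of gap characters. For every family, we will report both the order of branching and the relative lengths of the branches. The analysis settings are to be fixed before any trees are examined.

The two outputs will have separate defaults. Topology will be estimated with gaps as missing data, and relative branch lengths with a per-column indel model, subject to the checks below.

Using the indel model for everything would be reasonable with true alignments and very short gaps. ClustalW, however, compresses columns, joining residues that share no ancestor. A model that assumes homology and permits at most one insertion per column then has to fit the wrong history. High identity offers no guarantee against this. Near 94%, a worthwhile gain in topology can turn into a slight deficit, while a gain of roughly a tenth in normalized branch score can persist.

First, we will tabulate gap lengths. Where gaps of three or more bases are common, we will drop the presumption that the indel model gives better branch lengths, because it counts each gap position separately.

Second, we will simulate comparable families along known trees, keep their true alignments, and pass ungapped copies through our exact alignment procedure. Identity and gap content will be matched to the real data on these realigned copies. Those statistics serve only for matching, as they can look almost unchanged in a faulty alignment.

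Third, both methods will be applied to both copies. With each method's fraction of correct topologies, we will calculate 100 × (indel − missing) / max(indel, missing) and obtain an interval by resampling simulated trees with replacement.

Fourth, we will compute branch score distances to the generating trees after rescaling every tree to a mean branch length of one.

Finally, we will choose a method for each output using the realigned results alone, keeping the default when the result is inconclusive. The indel model may narrowly win on topology where substitutions and gaps are each around 2%.

These checks are needed because the defaults have a narrow evidence base. They do not settle the choice for structural alignments, phylogeny-aware aligners, multi-residue models, or joint estimation of alignment and tree.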